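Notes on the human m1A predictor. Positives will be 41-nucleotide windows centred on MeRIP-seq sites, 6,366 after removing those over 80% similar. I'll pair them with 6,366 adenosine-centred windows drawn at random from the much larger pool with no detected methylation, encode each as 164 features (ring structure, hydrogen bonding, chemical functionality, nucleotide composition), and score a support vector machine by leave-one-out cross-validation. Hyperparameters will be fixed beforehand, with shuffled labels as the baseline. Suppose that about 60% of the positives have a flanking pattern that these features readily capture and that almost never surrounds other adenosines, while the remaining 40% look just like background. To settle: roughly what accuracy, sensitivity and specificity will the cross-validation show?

The expected scores follow from splitting the windows into those with and without the flanking pattern. About 3,820 positives carry it, and almost no negatives do, so a reasonably regularised support vector machine should call these positive. The remaining 2,550 or so positives are indistinguishable from the 6,366 negatives. Since only about 29% of this background-like group is positive, the best rule is to call all of it negative. The hidden positives will therefore be mostly missed, rather than recovered half the time by guessing.

One possible concern is that the random negatives could be unusually easy or difficult. With 6,366 draws, however, the sampling standard error of specificity is at most about 0.6 percentage points, and smaller when specificity approaches 100%. Moving accuracy by five points would require over 600 additional misclassified negatives, which is implausible when the pattern almost never occurs in the pool.

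Another is that the classifier could fit noise across the 164 features and call some background-like windows positive. With nearly 13,000 examples and sensible fixed hyperparameters, this should be modest. Even calling 5% of them positive would give 62% sensitivity, 95% specificity and 78.5% accuracy.

Cross-validation should therefore show roughly 80% accuracy, 60% sensitivity and specificity close to 100%, against a chance level of about 50% for shuffled labels.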